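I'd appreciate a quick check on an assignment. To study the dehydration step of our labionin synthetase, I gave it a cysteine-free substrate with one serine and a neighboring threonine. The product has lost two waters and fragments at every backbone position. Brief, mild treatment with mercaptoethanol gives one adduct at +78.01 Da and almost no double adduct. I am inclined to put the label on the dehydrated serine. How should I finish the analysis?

Dehydrobutyrine normally adds thiols much more slowly than dehydroalanine, but it can become reactive inside a labionin ring next to the central residue. Your substrate has no cysteine and cannot form that ring, so your usual reading is right.

Assign the adduct to the serine-derived dehydroalanine. Fragment the labeled ion and confirm that the 78.01 Da shift begins at that position. The missing second adduct is expected for linear dehydrobutyrine and does not contradict two dehydrations. You need no extra controls for ring activation.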